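Orange carotenoid pigment can cling to a photosynthetic complex through repeated purification. If mutant and normal preparations carry different amounts, their spectra suggest that the mutation changed the built-in pigments. Another gentle density gradient shows which differences persist.

Similarly, stray cells can lie on a cultured epithelial sheet and take up a reporter applied from above. Flow cytometry counts them as successful delivery to the sheet, whereas confocal side views reveal where they sit.

Both totals combine what belongs with what merely adheres.

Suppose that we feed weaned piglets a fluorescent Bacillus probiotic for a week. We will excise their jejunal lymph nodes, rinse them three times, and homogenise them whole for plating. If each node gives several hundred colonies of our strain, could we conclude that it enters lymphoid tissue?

Here too, location is inferred from a pooled measurement, which favours the answer "inside".

| Case | Intended target | Also counted |
|---|---|---|
| Complex | Built-in pigment | Loose pigment |
| Sheet | Integrated cells | Overlying cells |
| Node | Bacteria in lymphoid tissue | Bacteria on capsule or vessels |

We could conclude only that live bacteria reached the node or its attachments. Further washing is unlikely to clear them, so the useful remedy is the epithelial one of looking.

Mouse node homogenates can give hundreds to a thousand colonies from almost entirely peripheral bacteria. The size of the error in piglets must be measured. Culture some nodes, and section matched ones at several depths with adjacent tissue intact. Stain B-cell and T-cell zones with antibodies suitable for pigs, scan whole sections, and count bacteria in every compartment. Claim live entry only if intact bacteria occupy those zones and the cultures are positive.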